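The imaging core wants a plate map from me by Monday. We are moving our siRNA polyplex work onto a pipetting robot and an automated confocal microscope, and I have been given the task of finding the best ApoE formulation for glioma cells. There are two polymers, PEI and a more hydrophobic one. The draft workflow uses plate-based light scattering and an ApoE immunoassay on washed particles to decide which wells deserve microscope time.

Ordinarily one would precoat with polysorbate 80 and advance the uniform particles carrying the most ApoE, but here that could select duds. On polyplexes, this solid-particle technique can raise ApoE binding and preserve size and charge while all but eliminating cell entry. Automation changes none of that.

I'll program the robot to dispense polymer into siRNA in 10 mM HEPES, pH 7.2, with PEI near N/P 7. It will pause for 30 minutes, add ApoE alone in a series around 12.5 µg/mL, and hold for 60 minutes at ambient temperature.

Every formulation gets imaged, alongside naked siRNA and uncoated complexes topped up to the same volume. I'll rank by intracellular signal, quenching external green label with trypan blue, then test the leaders for knockdown. The hydrophobic carrier ought to respond more, and PEI's gain may be small enough to require extra replicates.

Little is known about other surfactants here. If anyone wants one included, it must first pass an uptake test with no ApoE present.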